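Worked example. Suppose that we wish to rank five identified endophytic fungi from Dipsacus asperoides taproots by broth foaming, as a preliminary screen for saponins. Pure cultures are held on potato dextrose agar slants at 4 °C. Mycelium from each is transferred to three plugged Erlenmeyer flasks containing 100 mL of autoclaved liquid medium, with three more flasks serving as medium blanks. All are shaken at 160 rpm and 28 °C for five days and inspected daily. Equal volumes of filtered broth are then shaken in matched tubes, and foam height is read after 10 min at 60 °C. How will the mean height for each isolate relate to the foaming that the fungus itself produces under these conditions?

Shaking traps air in a liquid, and the bubbles last only if surface-active molecules stabilise the films between them. Saponins do this well because they join a hydrophobic core to water-soluble sugars. Standing at 60 °C lets weak foam collapse, so the remaining height measures persistent foam. Matched tubes and equal volumes make the heights comparable, and the blanks show what the medium contributes.

Could a stray microorganism have made the foam instead? It would have to enter plugged flasks of autoclaved medium, or accompany a pure inoculum, and grow substantially without being noticed. Over five days at 28 °C, that much growth would usually be visible on daily inspection as cloudiness or unfamiliar mycelium. A chance contaminant would also tend to make one flask disagree with its two partners, while failed sterilisation would show in the blanks. Contamination is therefore very unlikely to decide the ranking.

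The mean height for each isolate, less the blank mean, is a fair measure of the foaming that the fungus itself produces under these conditions. For illustration, heights of 11, 12 and 13 mm against a blank of 1 mm give 11 mm attributable to the fungus. We rank the five isolates by these corrected means, treat differences comparable to the scatter between flasks as ties, and take the strongest foamers forward for chemical identification of saponins.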